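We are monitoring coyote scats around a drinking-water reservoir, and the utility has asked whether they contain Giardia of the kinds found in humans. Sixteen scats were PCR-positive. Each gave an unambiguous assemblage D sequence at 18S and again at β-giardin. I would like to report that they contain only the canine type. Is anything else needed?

Test all sixteen with an assay that can reveal assemblage B in a mixture, such as glutamate dehydrogenase or a B-specific PCR. Your two assays can both favour D and miss accompanying B without blurring the traces. The evidence is limited and comes from pets, so verify your panel using D DNA spiked with A or B. Count any reliable A or B as potentially zoonotic. Until assays covering both have worked on a scat, report "D present, zoonotic status undetermined". A failed reaction leaves that wording unchanged.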